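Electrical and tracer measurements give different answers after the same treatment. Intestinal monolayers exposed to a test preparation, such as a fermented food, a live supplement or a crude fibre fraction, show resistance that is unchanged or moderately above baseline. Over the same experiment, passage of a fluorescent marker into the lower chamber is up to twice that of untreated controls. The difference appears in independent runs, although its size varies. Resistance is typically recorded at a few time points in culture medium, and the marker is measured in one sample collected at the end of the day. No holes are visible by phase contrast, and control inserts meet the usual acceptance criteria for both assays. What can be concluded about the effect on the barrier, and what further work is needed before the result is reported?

Barrier strengthening cannot be claimed, and increased leak is plausible but unproven. TEER samples ion conductance at particular moments, whereas tracer accumulates all day. Four explanations need checking:

- Macromolecular leak may rise independently of TEER. Wash off the preparation and measure permeability in fresh buffer, sampling every 30 minutes for two hours.
- A transient opening may have been missed. Follow both measurements frequently during exposure, at constant temperature.
- The preparation may distort the assay through autofluorescence, pH changes or tracer breakdown. Run tracer-free and cell-free controls, read at matched pH, and check dextran for small fluorescent fragments by ultrafiltration.
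- Live yeast can raise Caco-2 TEER nonspecifically for about six hours, masking opening junctions. If the preparation contains any, rely on flux and repeat TEER with a sterile filtrate.

Do the assay controls first, since they are quickest. If the increase survives, confirm it with a different tracer, a viability assay and an EGTA positive control, then report increased tracer permeability, without treating preserved TEER as proof of intact junctions.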